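An embryologist who sees neurofilament-M in a chick retinal cell would naturally call it a ganglion cell, the kind that connects eye to brain. Early in development, however, precursors of the other retinal neurons briefly make this protein too, and counting stained cells yields too many ganglion cells.

Mouse geneticists meet a related problem with OX40-Cre, a tool for deleting genes in certain T cells. It also deletes them in the epidermis, so T cells can be blamed for disease arising in the skin itself. In both fields, a label reaches further than its reputation, and one population inherits the numbers or behaviour of another.

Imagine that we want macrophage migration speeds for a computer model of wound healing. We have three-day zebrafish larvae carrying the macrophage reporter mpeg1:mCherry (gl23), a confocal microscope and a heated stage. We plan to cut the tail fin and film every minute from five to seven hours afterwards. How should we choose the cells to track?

Following everything red would let one label decide whose movements enter the average, and any other cells bearing it would contribute their own habits. Here the counterparts of the retinal precursors and skin cells are neutrophils, another kind of white blood cell. They travel faster and straighter, so the model's macrophages would reach wounds too soon. Unlike the retinal precursors, they offer a clue in their rounder shape, but choosing tracks by shape or movement could itself bias the speeds.

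This reporter labels some neutrophils, so cross it to the green neutrophil line mpx:GFP (i114). Expect roughly 14% of labelled wound cells to show both colours at six hours, although lines with the colours reversed give nearer 2%. Film both channels, setting thresholds on siblings with one reporter each. Assign cells filled evenly with both colours to the neutrophils, and calculate macrophage speed from red-only cells, including those with mere green inclusions.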